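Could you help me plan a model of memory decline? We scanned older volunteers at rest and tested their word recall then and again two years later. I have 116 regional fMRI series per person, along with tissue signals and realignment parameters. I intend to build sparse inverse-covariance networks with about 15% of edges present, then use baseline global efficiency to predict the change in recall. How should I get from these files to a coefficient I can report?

The usual approach is to trust graphical lasso to condition away shared noise, perhaps with the global signal appended as another series, but this leaves sparse networks dependent on head motion. Expect that dependence at about 5–25% density, with few effects only in denser graphs. The appended series does essentially nothing, whereas regressing it out before fitting helps. If restless volunteers also decline faster, your coefficient could partly measure restlessness.

1. Clean each series of drift, white matter and cerebrospinal fluid signals, and 24 motion terms: the six realignment parameters, their preceding values, and the squares of both. Some dependence will survive, even if you censor bad frames.

2. Make the key correction before estimating any network. Compute each volunteer's brain-average series g, fit x = a + b·g + e to every region by least squares, and give graphical lasso only the 116 residual series.

3. Carry along a copy without global regression, since that step can distort differences between groups.

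4. Tune each volunteer's penalty to reach common densities from about 2% to 50%, including your 15%. This equalizes edge counts but does not itself remove motion effects.

5. At each density, correlate efficiency with mean framewise displacement in both copies. Resample volunteers with replacement, using the same draw for both, to get an interval for the difference between correlations.

6. Fit efficiency ~ recall change + mean displacement + mean connectivity, where mean connectivity is the person's average pairwise regional correlation. This tests the adjusted association. Include the same two covariates when you turn the model around to predict recall change.

Report both copies. Adjustment can remove real effects if movement tracks decline, and leftover motion associations may be partly neural. The graphical lasso advice has only narrow support in young adults, so let step 5 tell you how well it holds in your older sample.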